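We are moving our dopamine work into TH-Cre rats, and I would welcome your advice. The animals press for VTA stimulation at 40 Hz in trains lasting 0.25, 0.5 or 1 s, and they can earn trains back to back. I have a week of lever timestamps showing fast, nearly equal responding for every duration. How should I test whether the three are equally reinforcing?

Collect sessions with an enforced wait first. When trains come back to back, the rats' own speed may set the rate, and no statistical test can recover differences hidden by that ceiling.

Remove any cues and begin with a 1 s lockout from the end of each train. Run one duration per session through 10-minute blocks at 0, 1, 3, 10 and again 0 s, looking for recovery at the end. Log unrewarded presses during trains and waits separately. Using square-rooted press counts from the last five minutes of each block, test the within-rat interaction between duration and lockout.

Your useful wait may well be longer. The 1 s starting point comes from limited mouse work, where 3 s can suppress responding, but results differ across labs and gradually trained rats can keep pressing on 20 s intervals. Increase the wait gradually if all durations hold up, and reduce it if all fail.

Pilot random ratios of 5–10 as well. They can distinguish 20 from 50 Hz in rats, but you must check whether they distinguish durations.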